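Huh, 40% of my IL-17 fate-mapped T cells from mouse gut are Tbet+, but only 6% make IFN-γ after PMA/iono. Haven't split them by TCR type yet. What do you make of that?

That gap is plausible biology. Cells with an IL-17 history can turn on T-bet well before making IFN-γ, especially in healthy gut while they retain RORγt. You may also be pooling Th17 cells with gut γδ17 cells, which can express T-bet yet make little IFN-γ with PMA/iono unless primed.

Split by TCRβ and TCRγδ first, then plot IFN-γ against T-bet and RORγt. IFN-γ concentrated in T-bet-high, RORγt-low cells would fit partial conversion.

Check the reporter-negative T-bet+ CD4 cells in the same tube, too. If they also respond poorly, suspect the stimulation and repeat with fresh reagents and brefeldin A for four hours. If T-bet is only a shoulder, recheck that 40% against naive T cells.

If both checks pass and the silent cells are γδ, prime with IL-23 (40 ng/mL) for three hours, then add PMA/iono and monensin for 3.5 hours, alongside an unprimed well. In small intestinal γδ17 cells, IL-23 tends to reveal more IL-17/IFN-γ double producers than IL-12 does. If they're αβ, try IL-12 plus IL-18 overnight, adding brefeldin for the last four hours, to see whether they're poised to respond.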